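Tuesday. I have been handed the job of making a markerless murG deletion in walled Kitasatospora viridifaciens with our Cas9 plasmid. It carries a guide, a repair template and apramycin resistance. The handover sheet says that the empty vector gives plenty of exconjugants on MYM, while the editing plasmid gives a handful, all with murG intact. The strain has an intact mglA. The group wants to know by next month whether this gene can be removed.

My first impulse is to redesign the guide, or to call murG essential. But Cas9 only changes how the gene is lost. The newly edited cell still has to establish itself using MglA, and MYM can fail to recover murG mutants that would later grow normally on it. I need to choose a recovery medium separately from my comparison medium.

1. I will make LPMA from 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, adding 25 mM magnesium chloride and 5% horse serum after autoclaving.
2. I will mate on LPMA at 30°C and overlay at about 20 hours with 50 µg/mL apramycin and nalidixic acid. Cutting may begin soon after entry, so if I must mate on standard agar, I will transfer early.
3. I will select in parallel on MYM, and edit a dispensable gene on both media to check delivery and cutting. I will look after a week and keep plates for two.
4. All purification stays on LPMA. This matters most, because a mixed colony may still be losing its last murG copies.
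5. Resistance only shows that the plasmid is present. I need a deletion junction product and a negative, sensitive PCR inside murG, since each hypha holds many chromosomes.
6. Confirmed clones go promptly to MYM, before long osmotic stress favors wall-free variants. There I will cure the plasmid, check for hyphae, and compare independent clones with the parent after seven days.
7. I will test low doses of penicillin and ampicillin, with tetracycline as a control, because normal colonies can hide greater sensitivity to wall-targeting drugs.

The medium effect rests on qualitative evidence, and its cause is unsettled. Neither these timings nor the transfer to Cas9 is guaranteed, so my paired plates will be the check.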